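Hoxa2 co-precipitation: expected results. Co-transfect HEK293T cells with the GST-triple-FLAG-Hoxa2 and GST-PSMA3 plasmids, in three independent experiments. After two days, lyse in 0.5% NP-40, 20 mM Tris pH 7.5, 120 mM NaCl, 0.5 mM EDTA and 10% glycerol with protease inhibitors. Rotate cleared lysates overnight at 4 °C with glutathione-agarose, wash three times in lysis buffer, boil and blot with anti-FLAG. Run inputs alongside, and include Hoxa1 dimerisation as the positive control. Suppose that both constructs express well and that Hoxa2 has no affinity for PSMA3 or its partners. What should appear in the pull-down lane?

The Hoxa2 construct carries GST as well as the triple FLAG tag. In this assay only the bait should have GST, so that the FLAG-tagged prey can reach the beads only by associating with it. Here Hoxa2 binds glutathione-agarose through its own tag.

Ordinary nonspecific sticking to agarose often gives a faint background that washing reduces. This is specific affinity capture, and three washes in 0.5% NP-40 and 120 mM NaCl will leave it intact. With good expression and overnight binding, a substantial share of the soluble Hoxa2 fusion should be recovered. GST also dimerises, so the two fusions may pair through their tags, but capture does not require that.

Expect a strong anti-FLAG band in the pull-down lane in all three experiments, despite the absence of any affinity for PSMA3. It should run at roughly 70 kDa, matching the band in the input. GST-PSMA3 will also be on the beads but will not be detected by anti-FLAG. The same Hoxa2 band would appear if the PSMA3 plasmid were left out altogether.

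The planned controls will not expose the problem. The inputs confirm expression of the FLAG-tagged protein, and Hoxa1 dimerisation shows that the procedure can recover a complex. Neither tests whether Hoxa2 recovery depends on the bait.

Before running the experiment, reclone Hoxa2 with the triple FLAG tag alone. Co-transfect it with GST-PSMA3, and in parallel with unfused GST and with empty vector to measure binding to the tag and beads. Probe with anti-GST as well to confirm bait capture. Switching to anti-FLAG beads with the present constructs would still leave GST dimerisation as a source of false positives.

With the corrected construct, a non-interacting Hoxa2 should appear in the input and give no more than background in the pull-down.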